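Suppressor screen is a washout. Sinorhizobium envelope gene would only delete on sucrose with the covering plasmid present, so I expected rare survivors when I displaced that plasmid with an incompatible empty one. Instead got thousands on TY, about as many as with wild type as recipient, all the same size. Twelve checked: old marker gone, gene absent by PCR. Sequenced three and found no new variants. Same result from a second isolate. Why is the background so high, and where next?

Your background is almost certainly viable null mutants. Wild-type numbers, uniform colonies and clean genomes say the gene is dispensable on TY. A covering plasmid can help a deletion arise, compete or survive counterselection without being needed for growth, and your displacement tested growth directly. For an envelope mutant, sensitivity to the sucrose plates is the first explanation to check.

Spot dilutions of the null, wild type and complemented strain on TY and your counterselection base medium, each with and without sucrose. Add an osmotically matched salt condition to test for general osmotic sensitivity. If the base was LB, also try 2.5 mM each of calcium and magnesium, since TY's calcium can stabilise a weak envelope.

Freeze the sequenced nulls, then select suppressors on whichever condition kills them, plating about 10⁸ cells from each of several independent cultures. If nothing does, look for a selectable detergent sensitivity.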